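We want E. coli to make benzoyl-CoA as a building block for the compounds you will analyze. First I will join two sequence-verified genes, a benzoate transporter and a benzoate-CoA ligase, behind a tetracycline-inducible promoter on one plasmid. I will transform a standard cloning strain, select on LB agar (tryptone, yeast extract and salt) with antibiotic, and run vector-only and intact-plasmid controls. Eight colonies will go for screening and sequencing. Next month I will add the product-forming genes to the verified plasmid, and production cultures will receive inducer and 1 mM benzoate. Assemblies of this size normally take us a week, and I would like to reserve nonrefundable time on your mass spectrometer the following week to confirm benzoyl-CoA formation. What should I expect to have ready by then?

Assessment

Joining two verified genes of roughly 1.5 kb each is routine. If even half the colonies are correct, eight picks will all miss only once in 256 attempts, provided correct clones grow normally. Membrane stress from the transporter also looks minor, since a repressed tetracycline promoter might leak tens to hundreds of copies into a membrane holding hundreds of thousands of proteins.

The same leak matters more for an enzyme. The ligase consumes coenzyme A, and E. coli has no dedicated pathway for using benzoyl-CoA. A one-femtoliter cell with about 1 mM total CoA holds 600,000 molecules, and doubling every half hour requires making about 300 per second. Fifty ligase molecules turning over ten times per second would trap 500 per second. Uninduced cells could therefore lose CoA as fast as they make it, if substrate is available.

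No benzoate is added during cloning, but yeast extract and tryptone are undefined and can carry traces of it and related aromatic acids. Assuming just 1 µM, each milliliter of agar holds enough to tie up the CoA of a billion cells. A lone transformant faces an effectively unlimited supply, which its transporter concentrates. Correct clones could stall while empty or mutated plasmids form colonies, and both controls would look normal because neither carries the active pair.

There is thus a substantial risk of having no intact clone after a week on LB. The mechanism is credible, though failure is far from certain because leak, benzoate content and relief by native thioesterases are unknown. The best plan is to recover, select and propagate transformants in defined glucose medium without yeast extract or tryptone, supplemented for the strain's requirements. With slower growth, expect candidate colonies and perhaps sequences by the proposed date, and induced extracts in two to three weeks. Hold off on the nonrefundable booking until sequencing shows the promoter and both genes intact.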